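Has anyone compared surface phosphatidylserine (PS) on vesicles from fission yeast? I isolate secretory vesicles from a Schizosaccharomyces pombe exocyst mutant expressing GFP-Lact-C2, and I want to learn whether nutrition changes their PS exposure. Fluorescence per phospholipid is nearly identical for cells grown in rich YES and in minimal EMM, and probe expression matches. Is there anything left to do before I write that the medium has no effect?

Yes, measure PS-free vesicles from each medium. In budding yeast, Lact-C2 gives a PS-independent signal that can reach around two-thirds of the total in synthetic medium and is much lower in rich medium. Equal readings could therefore conceal very different exposure. That estimate is tentative and may not transfer to your species. Delete the PS synthase gene pps1, the counterpart of CHO1, in your probe strain, and supplement all cultures equally with ethanolamine. Subtract each medium's own pps1Δ fluorescence per phospholipid, then compare what remains: (EMM − EMM background) / (YES − YES background).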